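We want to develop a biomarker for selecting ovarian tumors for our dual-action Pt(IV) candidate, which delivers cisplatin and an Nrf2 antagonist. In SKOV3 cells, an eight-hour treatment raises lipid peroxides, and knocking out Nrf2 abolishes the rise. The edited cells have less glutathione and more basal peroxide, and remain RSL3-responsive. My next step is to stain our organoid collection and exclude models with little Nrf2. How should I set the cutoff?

Data like these can arise in two ways. The edited cells may lack the target through which the drug acts, or they may generate too little active drug. Nrf2 sustains SLC7A11 and cystine import, which can support the reduction that frees both payloads. Both routes are compatible with extra basal peroxide and an intact RSL3 response. If activation is merely delayed, your cutoff could discard models that would eventually respond well.

Work through the following before excluding anything.

1. Set up each genotype with vehicle, candidate, antagonist, cisplatin, and antagonist plus cisplatin at equivalent doses. Use cisplatin itself, because a bare Pt(IV) analog still requires reduction. Activity from cisplatin where the candidate fails points toward faulty entry or activation.
2. Make the decisive measurements at eight hours and at earlier and later times. Uptake is total cellular platinum. The release index is DNA-bound platinum divided by total cellular platinum. A lower index at similar uptake indicates impaired activation.
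3. Track viability for several days, and show starting peroxide values beside fold changes.
4. Quantify glutathione with and without treatment, expressing depletion as 1 − treated/vehicle. Your low value does not diagnose an activation defect, nor would a normal one clear it, as some Pt(IV) reduction runs on protein cysteines.
5. Because laboratories have reached different answers about glutathione dependence, test your candidate. Deplete parental cells with buthionine sulfoximine and remeasure uptake and release.
6. Overexpress Nrf2, which preserves the reducing supply. If the response shrinks without vanishing, dependence is probably partial. If the antagonist alone suppresses Nrf2 targets without raising peroxides, regard it as a possible platinum sensitizer.

Comparable uptake and release would justify pursuing Nrf2 as a marker of target dependence. Derive the cutoff from measured organoid responses across the full staining range. If release differs, keep the low-staining models and evaluate activation as a separate predictor.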